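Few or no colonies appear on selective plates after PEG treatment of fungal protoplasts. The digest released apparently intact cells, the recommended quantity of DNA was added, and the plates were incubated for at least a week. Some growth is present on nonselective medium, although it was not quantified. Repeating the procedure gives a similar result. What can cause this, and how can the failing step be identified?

The likeliest cause is that too few protoplasts regenerate. Intact-looking cells can be dead, and growth on nonselective medium may come entirely from hyphal fragments or spores.

To locate the failure, plate counted dilutions on osmotically stabilised, nonselective medium before and after PEG. Also plate a sample diluted in water, which bursts protoplasts, and subtract those colonies. Transform a proven plasmid alongside yours, and include a no-DNA control.

- Regeneration below roughly 1% before PEG points to the preparation or medium. Use younger mycelium, shorten the digest, keep about 1.2 M sorbitol or an equivalent stabiliser throughout, and cool overlays to 45°C.
- A drop of much more than tenfold after PEG suggests treatment damage. Make fresh PEG, shorten exposure and dilute it gradually with stabilised buffer.
- Good survival with neither plasmid working suggests harsh selection or poor uptake. Allow overnight recovery before selecting, and use the lowest dose that stops untransformed protoplasts on that medium. For uptake, use about 10 million protoplasts per tube and check that the buffers contain calcium, usually 10 to 50 mM. If the species has no established protocol, also compare equimolar sorbitol, sucrose and mannitol in the transformation buffer and PEG solution, each at 20%, 40% and 60% PEG. Choose by transformant count, since in some fungi a sugar that supports good regeneration gives almost no transformants.
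- Success with only the proven plasmid implicates your DNA. Check its integrity, purity and marker promoter, and linearise it if it must integrate.

If survival is good and these changes fail, try Agrobacterium-mediated transformation, which avoids protoplasts altogether.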